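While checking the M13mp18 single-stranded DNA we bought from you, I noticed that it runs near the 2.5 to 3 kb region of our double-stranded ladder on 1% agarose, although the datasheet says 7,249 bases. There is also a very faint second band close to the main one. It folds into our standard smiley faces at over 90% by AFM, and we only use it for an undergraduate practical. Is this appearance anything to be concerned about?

No, that is a normal appearance for M13mp18 single-stranded DNA, and you can carry on using it. It has half the mass of a duplex of the same length and folds up on itself, so it runs well ahead of the 7 kb marker. Its exact position varies with the buffer, stain and voltage, which means a double-stranded ladder cannot give its true size.

The faint neighbouring band is most likely a little linear scaffold, formed when the circle is broken once. This is common in M13 preparations, and linear molecules generally still fold. Your yield of over 90% by AFM is the best evidence that the stock is in good condition.

To keep it that way between practicals:

1. Store it at minus 20 °C in aliquots sized for one class, which limits repeated thawing and contamination of the main stock.
2. Make any storage dilutions in 10 mM Tris with 0.1 to 1 mM EDTA at pH 8, adding magnesium only when you set up the folding.
3. Run about 100 ng of unfolded scaffold beside the folded samples, as it is a more useful reference than the ladder.

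Save your gel image for the handout, since students are likely to ask the same question. You would only need fresh stock if a pronounced smear developed and folding yields fell.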